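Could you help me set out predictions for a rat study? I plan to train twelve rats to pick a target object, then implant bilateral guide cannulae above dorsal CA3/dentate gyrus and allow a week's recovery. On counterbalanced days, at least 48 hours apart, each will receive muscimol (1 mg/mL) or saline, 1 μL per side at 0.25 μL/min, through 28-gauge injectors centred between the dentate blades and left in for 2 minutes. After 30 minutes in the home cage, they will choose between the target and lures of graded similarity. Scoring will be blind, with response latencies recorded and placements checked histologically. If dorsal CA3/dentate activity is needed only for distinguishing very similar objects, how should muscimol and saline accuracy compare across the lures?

The prediction depends on muscimol actually reducing CA3/dentate output. An injector centred between the blades delivers roughly 9 mM muscimol into the hilus, whose inhibitory interneurons carry GABA-A receptors and restrain normally quiet principal cells. Neurons receiving a high dose should be suppressed, but interneuron axons extend well beyond their cell bodies. Silencing them could therefore release less exposed granule and pyramidal cells, with recurrent CA3 connections amplifying the excitation. Because coding here relies on sparse firing, even modest disinhibition could disrupt performance, and placement histology would not reveal it.

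Spread adds to this concern. One microlitre would fill roughly 5 mm³ of tissue through its extracellular space, so uneven exposure extending into CA1 is plausible.

If the hypothesis holds and silencing is achieved, saline accuracy should decline with similarity, while muscimol should match saline for distinct lures and fall increasingly below it for similar ones. This infusion, however, could instead produce abnormal excitation and impair accuracy across lures, which would not refute the hypothesis. Even a selective deficit could reflect noisy activity. Before interpreting either pattern as inactivation, check the same dose, site and timing using recordings or Arc/c-Fos mapping across dentate, CA3 and CA1.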